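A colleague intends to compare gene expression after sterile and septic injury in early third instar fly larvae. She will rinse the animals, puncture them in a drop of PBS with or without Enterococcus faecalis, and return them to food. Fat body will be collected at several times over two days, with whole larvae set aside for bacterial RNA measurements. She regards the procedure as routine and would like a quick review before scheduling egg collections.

The step I would revisit is the liquid in which the wound is made. Larvae of this stage can expel gut and fat body when punctured in PBS, which would thin out her groups and remove the very organ she is studying. Mineral oil is the first alternative to try, although its benefit is not established.

For the oil version, she should use larvae 72–78 hours after egg laying and set a 50 µL drop on eight layers of parafilm. The septic group gets a brief dip in E. faecalis, at OD600 10 in PBS, before entering the drop. The sterile and unwounded groups enter clean oil directly. She should make a lateral puncture in abdominal segment 7 or 8, using a tungsten carbide needle with a 1 µm tip. Every group then spends ten minutes in oil on ice before going to fresh food. Animals with extruded tissue are discarded, and a wounded larva qualifies for sampling at 6–48 hours only if the puncture bears a melanized clot. Her rinses and final dissections can stay in buffer.

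Each collection needs both unwounded and sterile injury controls, because wounding alone reproduces some responses to infection, including the early fall in midway and rise in Pcyt1. The bacterial RNA assay also needs coated, unwounded animals, since a whole larva includes whatever it has swallowed or carries on its cuticle.

I recommend that she first wound about 30 larvae per medium herself, switching between PBS and oil while keeping the needle, position and chilling identical. She should record extrusions and next-day survivors with clots. Heavy losses in both would call for work on depth and handling, and good survival in both would let her keep her plan. A clear gain in intact survivors under oil means she should run the whole time course that way.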